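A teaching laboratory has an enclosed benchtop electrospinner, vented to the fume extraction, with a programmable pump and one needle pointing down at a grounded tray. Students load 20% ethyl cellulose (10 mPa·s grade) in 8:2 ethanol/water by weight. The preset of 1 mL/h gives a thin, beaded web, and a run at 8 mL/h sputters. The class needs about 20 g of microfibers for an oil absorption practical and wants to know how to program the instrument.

**1. Extend the feed program to 150 mL/h, even if the intermediate runs look bad. Why does this matter most?**

Spinning of this solution worsens near 10 mL/h and can stay intermittent at 20–60 mL/h, so stopping at the first sputter hides the useful range. At 100–150 mL/h, the cone retracts into the needle and feeds a steady jet. Expect porous, bead-free microfibers, more uniform than those from the preset, at roughly a hundred times the output. Fast flow probably outruns drying at the tip, while ethanol loss in flight may precipitate the polymer before it lands. No sheath liquid is needed.

**2. How should the students carry out the screen?**

They should confirm that the extraction can handle substantial ethanol vapor, or else move the unit into a fume hood. They should also check that the pump sustains the back pressure, which may stall it above 150 mL/h. With a 22 G needle, 15 kV, a 20 cm gap, about 25 °C, and 40% humidity, they run 1, 10, 30, 60, 100, and 150 mL/h. Each ten-minute collection is vacuum-dried and weighed.

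Yield = dry mass ÷ (feed rate × time × polymer mass per solution volume).

They then examine beads and diameters by electron microscopy, cutting some fibers frozen in liquid nitrogen to expose internal pores.

**3. Which setting should they save, and what are its limits?**

They should save the fastest rate that repeatedly gives steady jetting and separate, bead-free fibers. Near the top rate, 20 g should take about an hour. The mats will be weaker and the fibers several micrometers wide, which suits oil absorption but rules out uses needing solid fibers or nanofibers. The window is known from only one formulation and apparatus, so their own repeat runs must confirm it.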